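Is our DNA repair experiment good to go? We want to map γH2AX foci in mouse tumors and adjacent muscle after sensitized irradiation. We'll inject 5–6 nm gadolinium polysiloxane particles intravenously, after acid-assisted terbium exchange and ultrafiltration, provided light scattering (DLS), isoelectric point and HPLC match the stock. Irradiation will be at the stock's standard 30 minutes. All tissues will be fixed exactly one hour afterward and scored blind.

Best answer: People will warn you that foci fade with time, but your uniform fixation delay keeps the groups comparable.

I'm less comfortable assuming that a reworked particle leaves the body on its old timetable when it is barely small enough to leave at all. Any process with a sharp threshold magnifies small differences near that threshold, including ones your instruments blur.

For the kidney, that region is around 6–8 nm. Exchange and washing can slow clearance, probably by shifting the population toward larger particles, though the evidence is thin and your terbium version needs its own check. If it lingers, muscle could show extra foci, and you'd conclude that the sensitizer has poor selectivity when you had simply irradiated too soon.

So it isn't ready. None of your three comparisons establishes the same pharmacokinetics, and DLS is so dominated by large particles that a 1–2 nm shift can pass unseen. Measure stock and product together by Taylor dispersion analysis. Follow that, even if sizes match, with metal measurements in blood, tumor, muscle, kidney, liver and spleen at the treatment dose. Take at least three mice per particle at 0.5, 1, 4 and 24 hours and 7 days. Put the irradiation where blood and muscle are low and tumor remains high.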